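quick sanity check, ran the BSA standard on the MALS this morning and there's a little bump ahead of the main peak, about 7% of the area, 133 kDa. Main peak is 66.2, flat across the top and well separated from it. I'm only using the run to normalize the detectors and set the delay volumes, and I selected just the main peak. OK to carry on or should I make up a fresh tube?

Carry on, there's no need for a fresh tube. The 133 kDa bump is BSA dimer, and 7% is entirely ordinary. A well-separated main peak with a flat mass of 66.2 kDa, against the expected 66.4, is just what you want.

Selecting only the monomer was right. Use its central portion for normalization, and the whole monomer peak, stopping short of the dimer, for the delay volumes and band broadening if you're setting that too. Check that the light scattering and concentration traces overlay afterwards, then save the values to your method. They should hold until you change the tubing between detectors, disturb the flow cell or move to a solvent with an appreciably different refractive index.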